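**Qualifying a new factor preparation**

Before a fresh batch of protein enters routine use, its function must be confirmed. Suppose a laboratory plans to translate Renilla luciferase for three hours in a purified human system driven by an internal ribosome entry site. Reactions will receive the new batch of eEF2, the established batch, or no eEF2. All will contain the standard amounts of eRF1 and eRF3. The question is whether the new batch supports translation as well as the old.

Luciferase activity is the appropriate measure for this comparison. It can mislead when the question concerns termination, since long reactions in a purified human system lose little activity without eRF1 and eRF3, even as some product shifts to slower bands. That behavior varies between laboratories, and anyone omitting release factors should check it with a blot beside the activity assay.

Here, however, both release factors are present throughout, and the protein being varied is eEF2. Leaving it out essentially abolishes translation, so light output has a wide range over which to report its function.

Make one master mix without eEF2 and divide it among replicate tubes. Add matching dilution series of the two batches, with storage buffer alone in the omission tubes. Including low doses keeps an excess of protein from concealing a weak preparation. Incubate the tubes together, read them within the luminometer's linear range, and subtract the omission signal. Accept the new batch if its dose response matches that of the established one within the laboratory's usual tolerance.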